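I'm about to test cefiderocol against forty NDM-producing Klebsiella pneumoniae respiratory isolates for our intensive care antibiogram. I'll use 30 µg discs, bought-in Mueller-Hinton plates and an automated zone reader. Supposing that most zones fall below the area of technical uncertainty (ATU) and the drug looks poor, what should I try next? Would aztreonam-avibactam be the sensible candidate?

Best answer: You would be dropping a candidate on the word of one indirect test. When such a test is sensitive to its materials, it can fail many borderline samples together, and their agreement looks convincing.

Cefiderocol discs can do this with metallo-β-lactamase-producing Enterobacterales. The likely reasons include susceptibility close to the breakpoint and agar composition, since uptake depends on iron. Your percentage susceptible would be only a provisional lower estimate.

So try the same drug by another method first. Zones below the ATU can be falsely resistant, and every resistant or uncertain isolate needs microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth before you count it. Use 5 × 10⁵ CFU/mL at 35 ± 1°C for 18 ± 2 hours, and take ≤2 mg/L as susceptible, checking your current table. Some isolates may really be resistant, so base the antibiogram on those individual results.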